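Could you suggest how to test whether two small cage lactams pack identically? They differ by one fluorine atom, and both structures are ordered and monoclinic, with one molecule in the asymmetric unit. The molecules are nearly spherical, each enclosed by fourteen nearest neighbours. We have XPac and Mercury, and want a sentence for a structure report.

You will be inferring a whole packing from a local match, which misleads when differences lie outside the matched region. XPac can find a 3-D construct in alternate molecules alone, and Mercury's default 15 can sit inside a double layer, missing different stacking. That is why elongated molecules call for a complete construct and an overlay of 20 to 30.

But a cluster stays within a layer only if it omits neighbours in some direction. Yours comprises one globular molecule and its entire surrounding shell, and symmetry gives every other molecule equivalent surroundings. Any unmatched neighbour would show.

Run XPac on the common core as usual, then Mercury with its default 15 molecules, allowing molecular differences, at 20% and 20°. If you get a 3-D construct and 15 of 15, report the pair as isostructural, with the index, RMSD, atoms and tolerances.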